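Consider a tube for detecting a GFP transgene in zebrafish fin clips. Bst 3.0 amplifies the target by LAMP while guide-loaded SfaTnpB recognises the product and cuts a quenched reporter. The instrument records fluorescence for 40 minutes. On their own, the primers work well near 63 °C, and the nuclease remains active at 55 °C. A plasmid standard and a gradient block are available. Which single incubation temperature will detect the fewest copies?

Scan downward, from 54 to 42 °C in two-degree steps, measuring the complete reaction's reporter signal above blanks.

To see why, write signal ≈ ∫ k·E·f dt, where k is cleavage rate, E is functional nuclease and f is its target-bound fraction. Amplification raises only f, which cannot exceed one. Repeated cleavage makes gel-invisible product sufficient, whereas nothing compensates for losing k·E. Hotter mixtures may lose it through inactivation or excess amplicon; the cause is unsettled. Primers and polymerase can also lower k, so dilute them if inhibitory. Expect an optimum near 46–48 °C, and verify it with template dilutions.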